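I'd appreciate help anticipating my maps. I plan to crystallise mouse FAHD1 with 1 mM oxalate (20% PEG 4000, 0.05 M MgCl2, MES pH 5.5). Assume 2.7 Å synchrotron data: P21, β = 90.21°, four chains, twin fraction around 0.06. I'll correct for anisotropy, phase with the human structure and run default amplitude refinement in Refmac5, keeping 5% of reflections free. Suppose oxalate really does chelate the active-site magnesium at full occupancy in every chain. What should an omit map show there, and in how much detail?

With β so close to 90°, the lattice permits pseudo-merohedral twinning, so I first want to know what ignoring it costs. At a fraction of 0.06, each intensity is 94% its own and 6% its twin mate's. For a typical reflection, that changes the amplitude by a few percent, well below the model error at 2.7 Å, where the free R factor is often around 25%. The contamination mostly adds diffuse noise. I would worry at a fraction of 0.2–0.3, but here ordinary amplitude refinement should leave a fully occupied ligand visible.

Next I wonder whether I could mistake oxalate for the waters that would otherwise coordinate magnesium. Oxalate has six non-hydrogen atoms and about 46 electrons, against 20 for the two waters it would replace. Modelling just those waters should leave positive density extending away from the metal, so the distinction should be workable, especially with four copies to compare.

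Resolution is what really limits the detail. Bonds of 1.25–1.55 Å cannot be resolved, and the roughly 2.1 Å magnesium–oxygen contacts will merge too. Anisotropy may stretch the density along the weak direction even after correction, but should not erase it unless that direction is very poor.

I would expect a compact, somewhat flattened positive mFo−DFc peak beside the magnesium in all four chains, probably above 3σ and weaker in chains with higher B factors. In the 2mFo−DFc map it will probably be continuous with the metal. It should accommodate a planar, bidentate oxalate, but will not show individual oxygens, precise coordination distances or a small twist between the carboxylates. The identification will rest on shape, chemistry and the crystallisation contents together. Your plan should deliver that, and I would save the difference map from before oxalate is ever modelled as the least biased evidence.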